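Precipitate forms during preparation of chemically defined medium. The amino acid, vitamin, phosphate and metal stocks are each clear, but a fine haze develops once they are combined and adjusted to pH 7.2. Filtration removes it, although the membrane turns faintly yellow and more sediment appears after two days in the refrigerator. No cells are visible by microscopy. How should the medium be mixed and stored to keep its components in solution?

The haze is most likely iron phosphate, possibly with ferric hydroxide. Ferrous iron oxidizes quickly near neutral pH, which fits the yellow membrane and continued settling. Store the medium without its metals and add them just before use. Remake this batch, since filtration removed an unknown amount of metal.

1. Combine the amino acids, phosphate and other base ingredients in about 90% of the final water volume.
2. Adjust to pH 7.2 slowly with good stirring. Add the vitamins, make up the volume allowing for later additions, and pass through a 0.22 µm PES filter. Store dark at 4 °C for up to two to four weeks.
3. Keep separate sterile stocks of magnesium, calcium and manganese at 100× to 1,000×. Prepare ferrous sulfate fresh at 1,000× in about 10 mM HCl and filter it.
4. On the day of use, bring the base to room temperature and add any cysteine or bicarbonate fresh. Add magnesium, manganese, calcium and finally iron, each dropwise with stirring.
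5. Check the pH on an aliquot and use the medium that day without refiltering.

To confirm the culprit, make 10 mL portions of complete medium and versions lacking iron, calcium or manganese. Compare them against a dark background after mixing, after overnight incubation and after two days cold. The omission that stays clear identifies the metal. Include a metal-free portion too, since crystals there would suggest tyrosine or cystine, which should then be added on the day.

If iron still precipitates, premix it with a five- to tenfold molar excess of sodium citrate, or reduce the iron if your recipe is generous. If calcium is responsible, reduce it, or lower the phosphate and replace the lost buffering with about 40 mM MOPS. Compare growth before adopting these changes, because citrate alters metal availability and some organisms use it as a carbon source.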